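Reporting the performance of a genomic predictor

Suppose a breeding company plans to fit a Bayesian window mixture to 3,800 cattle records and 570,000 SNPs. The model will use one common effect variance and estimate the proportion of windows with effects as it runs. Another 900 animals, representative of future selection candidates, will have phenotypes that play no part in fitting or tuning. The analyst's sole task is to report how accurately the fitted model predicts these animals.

Most analysts would predict the validation animals and correlate the predictions with their phenotypes, and here that is correct.

The marker count would matter if the aim were to describe genetic architecture. At about 150 SNPs per record, a common-variance model includes nearly all windows for simulated cattle traits with common causal variants in only a tenth of them, in all likelihood because surplus windows capture noise. Anyone interpreting that proportion should first check that the model recovers a known value from traits simulated on the same genotypes.

This report, however, makes no claim about the proportion. Independent animals measure the performance of the model as fitted, and any effect of a wrong proportion on prediction is already contained in that measurement.

Multiply each validation animal's genotypes, coded as in training, by the posterior mean SNP effects and sum them. Correlate these predictions with phenotypes adjusted for fixed effects. If accuracy for breeding values is wanted, divide the correlation by the square root of the heritability. Fit the model as planned, and report that figure with its uncertainty for the 900 animals.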